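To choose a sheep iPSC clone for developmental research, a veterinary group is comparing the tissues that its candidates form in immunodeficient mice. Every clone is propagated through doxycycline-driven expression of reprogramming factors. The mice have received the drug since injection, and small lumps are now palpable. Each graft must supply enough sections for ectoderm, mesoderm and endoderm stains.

Harvested tissue equals tissue built multiplied by the fraction surviving withdrawal. If grafts still need their transgenes, stopping early reduces the first term, and waiting a month reduces the second. Even one week can cost nearly 90% of the volume, yet can suffice for detecting all three lineages.

It follows that dosing should continue to almost 10 mm, humane limits allowing, with collection seven days after it ends. Budget roughly seven weeks for growth. These are tentative porcine timings, so measure sheep grafts daily after withdrawal, collecting immediately if they shrink to 5 mm or half their width.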